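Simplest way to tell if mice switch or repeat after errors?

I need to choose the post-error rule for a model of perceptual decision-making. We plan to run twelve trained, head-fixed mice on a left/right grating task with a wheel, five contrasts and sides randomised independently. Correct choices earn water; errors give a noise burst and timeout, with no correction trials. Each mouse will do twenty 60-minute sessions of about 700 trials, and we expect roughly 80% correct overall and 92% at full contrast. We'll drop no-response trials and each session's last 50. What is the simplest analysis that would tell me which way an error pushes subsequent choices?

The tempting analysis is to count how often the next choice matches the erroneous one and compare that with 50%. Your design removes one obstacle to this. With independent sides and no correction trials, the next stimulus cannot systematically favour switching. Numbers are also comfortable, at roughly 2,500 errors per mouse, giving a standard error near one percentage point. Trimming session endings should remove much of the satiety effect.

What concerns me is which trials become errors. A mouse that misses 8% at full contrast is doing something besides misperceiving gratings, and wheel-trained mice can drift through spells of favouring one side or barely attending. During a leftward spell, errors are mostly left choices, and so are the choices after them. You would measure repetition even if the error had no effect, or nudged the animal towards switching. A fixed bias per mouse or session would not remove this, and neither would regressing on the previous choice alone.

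Whose errors should your rule describe, then? A perceptual model concerns a mouse that is using the grating, yet that mouse errs rarely, while one stuck on a side errs on half its trials. Even occasional spells could dominate the pooled result and reverse its sign. They may also start and stop abruptly, so neighbouring trials are an unreliable baseline. Engagement has to be estimated trial by trial.

The simplest analysis I would trust is a GLM-HMM with stimulus and bias inputs, with the number of states chosen on held-out sessions. Keep trials confidently assigned to the stimulus-driven state, and fit a history regression to them using the original trial order. Negative weights on previous erroneous choices, consistent across the twelve mice, mean switching, and positive ones mean repeating. Report the pooled weights alongside, where a positive value that barely fades with lag would point to persistent bias. Before adopting the rule, run the whole procedure on simulated mice with states but no history effects, since the selection could itself produce some switching.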